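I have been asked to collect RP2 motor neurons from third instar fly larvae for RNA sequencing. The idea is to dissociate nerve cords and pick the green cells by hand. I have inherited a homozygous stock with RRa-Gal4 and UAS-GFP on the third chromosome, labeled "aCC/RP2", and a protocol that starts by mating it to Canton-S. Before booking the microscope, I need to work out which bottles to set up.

The Canton-S mating is what worries me, because it leaves each larva with one driver-GFP chromosome. By third instar, one copy shows essentially only aCC, and RP2 takes two. I could pick green cells all week and sequence the wrong neuron.

So I will take larvae straight from the homozygous stock. If we later add a mutation or an effector, both parents must contribute the driver, and the comparison samples must have two copies as well.

Homozygotes label aCC too, and dissociation destroys position. I had better identify cells in the intact cord, where RP2 should lie posterior to aCC, and collect them from there.

The evidence for this dosage effect is qualitative and labs disagree, so I will first stain fillets of both genotypes for GFP and HRP at our rearing temperature. I will tally hemisegments with green terminals on muscle 1, which should appear in both, and on muscles 2, 9 and 10, which indicate RP2. A dark RP2 may still contain some Gal4, but I cannot pick a cell I cannot see.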